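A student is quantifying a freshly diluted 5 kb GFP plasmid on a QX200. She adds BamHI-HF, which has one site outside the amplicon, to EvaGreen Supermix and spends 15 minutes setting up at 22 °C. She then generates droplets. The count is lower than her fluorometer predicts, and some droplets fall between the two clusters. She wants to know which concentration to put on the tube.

**What should she question before choosing either number?**

She should question whether the plasmid was cut. Even a recommended enzyme such as BamHI-HF may do very little in this mix at room temperature. Plasmid that stays supercoiled can amplify poorly, producing intermediate droplets and an undercount that moving the threshold cannot reliably repair.

**How can she find out?**

She should incubate paired 22 µL reactions, each holding 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid, for 15 minutes at 22 °C and 37 °C. On agarose, she compares them with uncut plasmid and a digest in BamHI-HF's own buffer. Successful cutting replaces the faster supercoiled band with a 5 kb band.

**What should she do afterward?**

She should recount using a condition that matches the cut control, probably 37 °C before making droplets, and check that warmed blanks gain no positives. If neither matches, she should predigest or try another enzyme. Evidence for this temperature effect is limited, so her own gel settles the choice.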